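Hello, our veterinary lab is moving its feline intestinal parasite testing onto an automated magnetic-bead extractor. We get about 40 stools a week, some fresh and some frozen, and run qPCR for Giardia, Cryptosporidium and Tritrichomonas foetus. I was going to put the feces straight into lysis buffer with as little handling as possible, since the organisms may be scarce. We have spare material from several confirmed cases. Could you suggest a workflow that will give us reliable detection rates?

Each Ct you obtain will reflect both the amount of target and the fecal substances that elute with it. With direct extraction, nearly all cat samples can be inhibited, making light infections look negative. Stool consistency won't tell you which are affected.

I would pilot a solvent wash before lysis. Your concern for scarce DNA is reasonable, but chloroform:methanol dissolves lipids while leaving DNA mostly with the solids. It may remove three to four cycles of delay, which is roughly a tenfold gain in signal.

1. Homogenize each pilot stool and weigh two 100 mg portions, reserving one for direct extraction. Include confirmed cases and both fresh and frozen material, since freezing ruptures trophozoites and its effect on the wash is unknown.
2. In a fume hood, using chloroform-resistant tubes, add 1 mL of chloroform:methanol (2:1 by volume) to the other portion.
3. Mix vigorously for 30 seconds and vortex for 10 seconds.
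4. Centrifuge for 5 minutes at 2,000 rpm, adjusting for your rotor if the solids don't separate.
5. Remove both liquid phases to halogenated waste. Keep all solids, including any between the layers.
6. Dry at 40°C for 10 minutes, or longer if solvent remains, and run both portions through the kit.
7. Add a fixed amount of control DNA, absent from your samples, to extract reactions and water reactions. Calculate ΔCt as extract Ct minus mean water Ct within that run, because controls drift. Percent recovery is about 100 × 2^(−ΔCt). A ΔCt above 1 means inhibition, and above 3 means strong inhibition.
8. Adopt the wash if ΔCt falls and the confirmed cases amplify at least as early. The spike alone cannot reveal lost DNA.

Keep the spike in routine use, as around half of washed extracts may remain strongly inhibited. Dilute or repurify those before reporting a negative. The evidence is limited to one platform and one inhibition assay, with no comparison against bead beating or inhibitor-removal buffers, so let your pilot decide.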